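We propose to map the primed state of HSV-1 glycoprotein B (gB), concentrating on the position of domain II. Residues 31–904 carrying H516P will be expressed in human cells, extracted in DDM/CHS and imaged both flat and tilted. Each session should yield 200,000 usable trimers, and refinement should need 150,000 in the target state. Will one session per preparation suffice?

Preferred orientation is the customary objection, but tilted collection already provides for it.

My attention went instead to the use of a mutation to exclude a conformation. Breaking a structural element can eliminate every state built on it, and if the target were among them, no number of sessions would help. H516P is intended to block postfusion gB, yet it also abolishes closed prefusion gB, probably because both require a straight central helix. A proposal aimed at the closed trimer would need wild type, which is about 80% closed, or the S392C/A527C disulfide.

That difficulty requires a target with a straight helix. Yours is the primed state, in which the helix is kinked, and it is exactly what H516P delivers. Essentially all your usable trimers should count towards the 150,000. Keep the construct and book one session per preparation.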